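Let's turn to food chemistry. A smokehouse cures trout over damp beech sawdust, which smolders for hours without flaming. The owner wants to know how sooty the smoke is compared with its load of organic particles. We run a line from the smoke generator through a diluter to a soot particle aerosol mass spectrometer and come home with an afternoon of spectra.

Ordinarily you would total the carbon clusters, but here that could exaggerate black carbon tenfold. The laser probably chars the smoke's organics, producing C₅⁺ above all, along with heavier clusters. So stop at C₄⁺. Add the nitrate-equivalent signals of C₁⁺ through C₄⁺, with C₁⁺ corrected for organics, and divide by the product of collection efficiency and relative ionization efficiency for those ions. Express the result relative to organic aerosol from the same laser-on minutes. Sawdust goes beyond the slim evidence for this rule, so verify the ratio by thermal-optical filter analysis.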